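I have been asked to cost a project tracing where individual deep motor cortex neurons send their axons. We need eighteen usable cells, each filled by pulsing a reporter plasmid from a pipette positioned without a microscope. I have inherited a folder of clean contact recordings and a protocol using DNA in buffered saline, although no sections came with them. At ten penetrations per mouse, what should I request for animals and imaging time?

I cannot turn those contacts into a count of traceable axons. A saline-filled pipette finds mouse neurons perfectly well but may label none, and extra animals would not fix that. With no histology validating this protocol, I will switch to internal solution.

I need potassium gluconate at 125 mM, NaCl at 10 mM, HEPES at 20 mM, Mg-ATP at 3 mM and Na-GTP at 0.4 mM, with pH 7.3 and 290 mOsm. I will filter it after adding dye and 50–300 ng/µl DNA. Each approach will end at 8–10% over baseline resistance, and I will only electroporate cells that fire, prompting silent ones with 2–5 ms pulses of 10–200 nA.

My animal count is the target divided by usable cells per mouse. If roughly a sixth of penetrations label a neuron and I assume 0.7 are usable, 18 ÷ (10 × 1/6 × 0.7) rounds up to sixteen mice.

These expectations have little independent support, and long axons may fill incompletely. I will add three pilots and measure both fractions before reserving imaging time.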